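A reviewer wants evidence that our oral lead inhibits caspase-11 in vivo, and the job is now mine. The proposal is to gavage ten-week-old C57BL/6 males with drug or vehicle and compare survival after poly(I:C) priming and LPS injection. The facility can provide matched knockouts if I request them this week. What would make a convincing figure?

Above all, the figure must show vehicle-treated *Tlr4*−/− mice succumbing. Otherwise our drug could simply be a TLR4 antagonist, because priming leaves death dependent on that receptor at LPS doses under roughly 25 mg/kg.

My starting regimen is 10 mg/kg low-molecular-weight poly(I:C) at hour zero and 25 mg/kg LPS in PBS at hour seven, both intraperitoneal. Our colony and LPS lot could shift the threshold, so I will check a few animals per genotype. I will increase the dose until wild types and *Tlr4* knockouts consistently reach humane endpoints, and accept it only if *Casp11* knockouts retain an advantage over wild types.

My coauthors should expect an undramatic curve, since deleting caspase-11 altogether saves only about a quarter of mice here. I will power for that.

Both wild types and *Tlr4* knockouts get drug, vehicle or inactive analog, with observation past 48 hours so that late deaths count. Binding data will accompany the figure to identify the target. I will request both knockout lines today.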